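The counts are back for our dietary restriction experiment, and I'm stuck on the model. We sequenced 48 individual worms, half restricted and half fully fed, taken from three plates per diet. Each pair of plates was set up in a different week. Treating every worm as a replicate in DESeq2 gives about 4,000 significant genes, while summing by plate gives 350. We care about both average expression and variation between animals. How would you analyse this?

Use the plate sums for average expression, with ~ week + diet in DESeq2. Diet was applied to plates, so you have three replicates per diet. Treating worms as independent overstates your evidence, making the 350 the more defensible list. Adding week, if you haven't already, may increase it.

For variation, keep the individual worms. Take well-expressed genes, calculate the variance of variance-stabilised counts within each plate, and compare log variances in limma with the same design. Adjust for mean expression, since a shift in abundance can mimic changed variability. With about eight worms per plate, gene-level results will be exploratory, so also show an overall variability score for each plate pair.

Check a PCA first for poor libraries and stage differences, as restriction can delay development. If you need more power, add weeks rather than worms.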